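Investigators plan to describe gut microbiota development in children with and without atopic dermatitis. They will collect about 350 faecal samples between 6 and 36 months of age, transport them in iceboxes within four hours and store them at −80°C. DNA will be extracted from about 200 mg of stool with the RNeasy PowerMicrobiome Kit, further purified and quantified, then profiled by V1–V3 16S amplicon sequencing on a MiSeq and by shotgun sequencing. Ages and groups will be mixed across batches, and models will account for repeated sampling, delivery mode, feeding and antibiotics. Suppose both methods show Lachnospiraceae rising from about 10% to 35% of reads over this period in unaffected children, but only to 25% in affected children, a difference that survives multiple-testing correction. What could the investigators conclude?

They could conclude that atopic dermatitis is associated with a smaller rise in the relative abundance of Lachnospiraceae between 6 and 36 months: about 15 percentage points, compared with 25 in unaffected children. This is consistent with altered or delayed maturation of this part of the gut microbiota.

Lachnospiraceae normally expand as children move to solid food and develop an adult-like community, so the trajectory is biologically plausible. Agreement between amplicon and shotgun sequencing makes a primer artefact unlikely. Mixing ages and groups across batches protects against processing effects, while the models address repeated sampling and the main recorded influences on early colonisation.

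The extraction kit might give pause, since it is sold for RNA and both methods depend on the same extract. However, its bead beating and silica column recover DNA as well when the DNase step is omitted. Had the DNA been digested, quantification and library preparation would have exposed the failure. Any remaining bias in lysis applies to both groups and is very unlikely to create a ten-point gap that emerges with age.

The finding concerns the family's share of the community, rather than its absolute numbers. Because the study is observational, it establishes an association without deciding whether the microbial difference contributes to dermatitis, follows from it, or shares a cause with it.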